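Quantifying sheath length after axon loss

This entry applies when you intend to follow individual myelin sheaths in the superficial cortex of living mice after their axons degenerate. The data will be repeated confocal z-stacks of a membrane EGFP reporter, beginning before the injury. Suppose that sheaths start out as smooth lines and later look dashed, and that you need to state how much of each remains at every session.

What can go wrong: The dashes may still be connected by thin, weakly fluorescent membrane. If you remove every dark interval from the length, whatever the microscope failed to detect is recorded as myelin loss. A small amount of qualitative evidence suggests that confocal imaging can miss connections visible by two-photon, possibly because of a detection limit that better settings could overcome.

What to do before the series:

1. Find a few dashed sheaths with healthy sheaths nearby in a test animal. Acquire them again on the confocal with the power or averaging turned up.

2. Compare each dark interval with the background beside it, then page through the individual slices. Extra brightness alone is insufficient, as it can come from blur or a crossing process. Require a thin strand that continues along the sheath's path.

3. If strands appear, save those settings. If they do not, and two-photon is available, image the same sheaths with it. One suitable configuration combines a 20×, 1.0 NA objective, 1.5 µm z-steps and 920 nm light, or 950 nm to avoid exciting mCerulean. Change microscopes only when the added length is meaningful.

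4. Run the whole series, baseline included, on the settings you selected.

How to measure:

1. Pick sheaths lying parallel to the pia and trace their EGFP on projections of eight slices. If you also record SCoRe reflectance, do not read its steep first-day fall as sheath loss, because the labeled membrane persists.

2. Search every interval for faint membrane and include any you find. Deduct a break only when it lacks signal and exceeds 1.5 µm.

3. Calculate percent remaining as 100 × current length / baseline length. A decline is expected with either microscope, since these sheaths shorten gradually and most vanish within roughly a month.

4. Wherever an interval remains unresolved, report both the end-to-end span and the summed length, marking the sum as a lower bound.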